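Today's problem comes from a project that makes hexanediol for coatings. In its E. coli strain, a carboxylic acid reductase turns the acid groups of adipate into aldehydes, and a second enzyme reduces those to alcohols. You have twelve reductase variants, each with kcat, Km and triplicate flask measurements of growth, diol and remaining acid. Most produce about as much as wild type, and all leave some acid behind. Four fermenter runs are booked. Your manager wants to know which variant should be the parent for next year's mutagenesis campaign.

Your parent has to perform in a fermenter, so the campaign depends on which variants get those runs. Make sure that one of them is slow.

I know the remaining acid seems to call for speed. But think about what this enzyme makes. When aldehyde appears faster than it is cleared, it can damage cells or be oxidized back to acid, wasting ATP and NADPH. An overactive enzyme can leave acid behind just as a sluggish one does. Flasks run at lower flux and may never reveal the difference, so a much weaker enzyme can look ordinary there and win in the tank.

First, use the flasks only to discard failures. Keep everything that grows normally and roughly matches wild-type titer, given the scatter of your triplicates. Don't mark anything down for acid.

Second, calculate v = kcat × S/(Km + S) at several plausible substrate concentrations, S, and divide by the wild-type value. Compare kcat/Km as well, because you don't know the concentration inside the cell.

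Third, and this matters most, spread your runs over that range. Run wild type, the best flask producer, the slowest survivor, and whichever variant fills the widest remaining activity gap.

Fourth, follow diol, acid and biomass over time, with aldehyde if you can measure it. Better growth and conversion at lower activity suggest overload. Check that independently by lowering reductase expression.

Fifth, replicate the winner and try it in fed-batch before building any library. If it stalls, examine the aldehyde-reducing enzyme and its cofactor. An NADH-using replacement is worth testing, whereas simply adding more enzyme or NADPH regeneration can backfire.

The evidence for slow winners is thin, and the aldehyde explanation is inferred. That earns the slow variant one vessel. Your repeated runs then decide which parent to use, and whether more reductase mutagenesis is worthwhile.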